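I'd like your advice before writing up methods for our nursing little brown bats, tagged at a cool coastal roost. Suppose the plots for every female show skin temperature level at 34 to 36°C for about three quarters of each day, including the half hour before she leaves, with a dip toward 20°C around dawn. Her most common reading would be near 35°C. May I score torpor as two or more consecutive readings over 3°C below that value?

Yes. That rule fails when the reference is cold, as happens in some wild female little brown bats at a cool site that read low for days or until departure. Their cutoffs drop and cold time counts as normal. In the traces you describe, the mode and departure reading are both on the warm plateau, and with three quarters of readings warm, so is the 80th percentile. Subtract 3°C from each female's mode, giving about 32°C, and total the qualifying dawn dips as planned.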